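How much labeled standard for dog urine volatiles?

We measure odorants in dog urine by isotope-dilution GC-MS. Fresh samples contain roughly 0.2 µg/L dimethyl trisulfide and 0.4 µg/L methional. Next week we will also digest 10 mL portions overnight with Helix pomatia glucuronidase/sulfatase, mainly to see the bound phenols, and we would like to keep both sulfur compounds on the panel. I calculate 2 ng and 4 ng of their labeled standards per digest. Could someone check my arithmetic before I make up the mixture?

Best answer: Your arithmetic assumes that digestion leaves those two unchanged. Neither has an obvious conjugation site, yet in human urine you should expect this preparation to raise dimethyl trisulfide about fifteenfold and methional about tenfold. Similar behavior in dogs would put both beyond a calibration covering analyte-to-standard ratios of 1:5 to 5:1.

Make a second mixture just for the digests, using:

Spike (ng) = fresh concentration (µg/L) × urine volume (mL) × expected fold increase.

That gives 30 ng for dimethyl trisulfide and 40 ng for methional. Scale the other targets individually, since guaiacol and indole can climb several hundredfold.

Those factors apply to 15 hours at pH 5 and 37 °C, with standards added afterward. They rest on limited human evidence and may not hold for dogs, so digest urine from several individual animals first and move each spike toward a 1:1 ratio. Save spare urine for reruns.

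Describe any extra sulfur odorant as released or formed by treatment, because the precursors are unknown.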